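Acetate and citrate can cause the defect they are meant to rescue

When blocking fatty acid oxidation (FAO) impairs differentiation, the usual test for acetyl-CoA shortage is to add acetate or citrate. But in mouse airway epithelial cultures, either supplement alone at 5 mM suppresses ciliated and goblet cell transcripts, even with pH adjusted. Neither restores them under the FAO inhibitor etomoxir. Taking that failure as evidence against a shortage risks discarding a correct hypothesis, because the supplement's own effect could hide a rescue. Showing that acetyl-CoA rose would not remove this problem.

One possible cause of the supplements' own effect is feedback, since acetyl-CoA and its product malonyl-CoA restrain FAO. Another is unrelated cell stress.

Results differ between labs and systems, and acetate does counter FAO loss in endothelial cells and fly blood progenitors. So check your own cells whenever you plan an acetate or citrate rescue.

Before measuring metabolites, compare your planned supplement dose alone with a pH- and sodium-matched vehicle, using your usual differentiation readout in at least three independent cultures. Run these alongside the inhibitor, the combination and a day 0 sample. If the supplement alone suppresses differentiation, a failed rescue is inconclusive.

The first thing to try then is a lower dose, although a harmless yet effective one may not exist. Repeat the rescue at a dose that spares differentiation, and only then confirm that it replenishes acetyl-CoA.

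Also test from the opposite direction by leaving FAO intact and restricting cytosolic acetyl-CoA production. A workable design is to inhibit the mitochondrial citrate carrier SLC25A1 and ATP citrate lyase separately from the onset of differentiation, scoring mature cells around day 10. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively.

Labs' results differ here too, for unknown reasons. Neither drug changes ciliation in one lab's mouse cultures, but without confirmed depletion this does not show that cytosolic acetyl-CoA is dispensable. In primary human airway cultures, knocking down either target or inhibiting the lyase with BMS-303141 reduces ciliation. SLC25A1 knockdown halves histone acetylation, and the wild-type carrier restores ciliation.

Before accepting a negative result, confirm depletion, for example through histone acetylation, and try knockdown or BMS-303141. Normal differentiation despite confirmed depletion argues against a cytosolic shortage. Impaired differentiation is consistent with one but does not show that blocking FAO acts this way, so reduced protein glycosylation also remains a possible explanation in airway cells.

Count a failed rescue against acetyl-CoA shortage only when the same dose spares differentiation on its own and replenishes acetyl-CoA under FAO blockade. Otherwise, report it as inconclusive and keep the hypothesis open.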